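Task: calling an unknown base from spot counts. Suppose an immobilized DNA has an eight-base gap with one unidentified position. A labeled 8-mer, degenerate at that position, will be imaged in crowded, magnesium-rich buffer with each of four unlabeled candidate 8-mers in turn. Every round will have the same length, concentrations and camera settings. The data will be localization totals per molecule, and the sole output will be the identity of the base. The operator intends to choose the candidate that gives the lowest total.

Rank the four rounds by localization count and take the lowest as the match, as planned. A matched competitor suppresses probe binding much more than one with a single mismatch.

Extra care is needed when someone converts such counts into kinetics, or assumes that probe-only dwell times still apply with competitor present. In this type of gap and buffer, a matched competitor can shorten measured dwells as well as block empty sites. Evidence for that is limited and laboratories differ in what they find, so kinetic work calls for checking dwells in one's own system, with and without competitor.

Here the only output is a base identity. Localizations reflect event frequency multiplied by dwell, and a fall in either lowers the total. The ranking is usable whichever is responsible, so dwell fitting is unnecessary. Follow the ordinary procedure.

1. Use the same buffer throughout. One workable formulation includes 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide.

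2. Use 100–200 nM probe with a threefold excess of competitor. If the contrast needs tuning, titrate matched and single-mismatch competitors separately on a known gap, including zero, and select the concentration that separates them best. Retune for longer or more degenerate probes.

3. Record a probe-only round to locate the molecules, then image with each candidate separately for equal times.

4. Total the localizations for each molecule in each round.

5. Finish with probe alone to check for lost sites, since a molecule that has detached would also give a low count.

6. For each molecule still present, identify the candidate with the fewest localizations. The unknown base is the complement of that candidate's base at the variable position.

Describe the result as reduced binding, without assigning a mechanism, and report the base calls directly from the counts.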